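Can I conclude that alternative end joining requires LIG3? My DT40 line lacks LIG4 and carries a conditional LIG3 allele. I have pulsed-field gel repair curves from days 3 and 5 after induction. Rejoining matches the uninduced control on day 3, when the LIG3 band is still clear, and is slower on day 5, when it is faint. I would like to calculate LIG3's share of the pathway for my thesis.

That calculation could assign LIG3 a defect caused by apoptosis, which begins around day 4. It would also treat your most informative sample as undepleted. Extract ligation normally collapses by days 2 to 3 despite a persistent band, so your day 3 curve may already show repair with almost no functional LIG3.

Establish that first:

1. Repeat the induction with uninduced controls. Take extracts and apoptosis readings on days 1, 2, 3, 3.5, 4, and 5.
2. Make the extracts with three rounds of freezing and thawing in hypotonic buffer, followed by 500 mM KCl extraction, clarification, and dialysis.
3. Set up 20 µl reactions containing 0.5 to 2 µg of extract, 50 ng of linear plasmid with cohesive ends, 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Leave them for an hour at 25°C.
4. Remove protein and run an agarose gel. Compute products/(products + linear substrate), including circles, dimers, and multimers, and read residual activity from control dilutions. LIG3 supplies most of this activity, despite the cellular repair roles of LIG1 and LIG4.
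5. Check that depleted extract fails at both 0.5 and 5 µg. About 5 ng of purified LIG3 should rescue it, arguing against inhibition or spoilage. Verify the loss by nick ligation with labeled oligo(dT) annealed to poly(dA).
6. Compare repair curves only where activity has reached its floor and apoptosis has not risen, usually days 3 and 3.5.

Normal repair then would suggest that another ligase, presumably LIG1, suffices. Undetectable LIG3 could still contribute, so confirm in null cells sustained by another ligase targeted to mitochondria.

The band's persistence is documented for one system and antibody, and other groups' results are mixed. Verify it in your line before reinterpreting either curve.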